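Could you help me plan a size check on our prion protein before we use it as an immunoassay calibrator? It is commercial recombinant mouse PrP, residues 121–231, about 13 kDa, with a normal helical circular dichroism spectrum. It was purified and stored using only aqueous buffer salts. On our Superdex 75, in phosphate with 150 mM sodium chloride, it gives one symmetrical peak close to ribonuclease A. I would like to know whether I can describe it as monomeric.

Ordinary column calibration suits this sample.

Prion sizing goes wrong when detergent-treated aggregates enter a column running without detergent. They apparently stick until the sample's micelles release them near BSA, and the micelles can dominate light scattering as well. Such samples need sedimentation, since protease-resistant particles from late-disease brain are mostly large multimers, while early or freshly amplified material may really be small. Experience varies between labs, so anyone with those samples should check them on a gradient.

Your protein is a normally folded recombinant domain that has only encountered buffer salts. There are no micelles to carry it off the column or contribute scattering, so proceed as usual.

1. Equilibrate with two column volumes of your running buffer. Keep the flow rate and injection volume the same throughout.
2. Measure the void volume, V0, with blue dextran, and note the bed volume, Vt.
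3. Run standards that bracket both monomer and dimer. Aprotinin, ribonuclease A, carbonic anhydrase and ovalbumin cover about 6.5–44 kDa.
4. For each elution volume, Ve, calculate Kav = (Ve − V0) / (Vt − V0). Fit a straight line to Kav against log mass.
5. Inject your protein in duplicate and read its apparent mass from that line. A monomer should fall near 13 kDa and a dimer near 26 kDa. Allow for modest deviations, since shape also affects elution.
6. Integrate the trace to obtain the main peak's share, and compare the recovered protein with the amount loaded, as you would for any calibrator.

If the peak stays beside ribonuclease A and recovery is good, describe the protein as monomeric by size-exclusion chromatography. Give the apparent mass, column, buffer, loading concentration and standards, and go ahead with your immunoassay.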